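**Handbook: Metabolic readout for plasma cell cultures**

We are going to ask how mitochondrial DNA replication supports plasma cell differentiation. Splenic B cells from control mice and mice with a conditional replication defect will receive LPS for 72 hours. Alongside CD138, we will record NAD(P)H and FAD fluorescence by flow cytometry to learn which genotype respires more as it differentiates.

1. Report both signals with FAD/(NAD(P)H+FAD). Activated mutants can keep near-resting NAD(P)H and score higher despite respiring less.
2. Check the direction yourself, because labs' results vary. Compare matched CD138 subsets from resting and activated cultures of both genotypes.
3. Read separate glucose-free and 10 mM glucose aliquots, since glucose lowers the mutant ratio.
4. Add 10 µM oligomycin without glucose. Activated controls must gain NAD(P)H for a flat mutant response to count.
5. If mutants start with higher ratios and stay flat, suspect impaired respiration and confirm it by oxygen consumption.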